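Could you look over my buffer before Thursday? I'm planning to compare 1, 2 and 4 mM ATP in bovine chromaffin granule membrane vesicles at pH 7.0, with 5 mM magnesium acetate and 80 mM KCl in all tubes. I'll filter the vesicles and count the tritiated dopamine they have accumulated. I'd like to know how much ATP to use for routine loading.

Your buffer is suitable. Chloride has to follow ATP when ATP uptake is the measurement, because that transport has a low chloride optimum that rises with ATP at fixed magnesium. You are counting dopamine, whose uptake in these vesicles is at or near its maximum in 50 to 100 mM KCl. Run replicates at each ATP level with equal protein and incubation times, and subtract matched blanks containing 1 µM concanamycin B. Keep 80 mM KCl throughout, and choose the lowest ATP concentration that gives the loading you need.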